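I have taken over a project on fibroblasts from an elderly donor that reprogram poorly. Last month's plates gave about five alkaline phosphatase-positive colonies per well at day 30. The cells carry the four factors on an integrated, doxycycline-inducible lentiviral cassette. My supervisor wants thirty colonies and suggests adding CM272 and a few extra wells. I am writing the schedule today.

My first question is whether the drug could cut off the factor supply. That is the danger with Sendai, which must keep replicating its RNA. CM272 induces interferon response genes, the likely reason that pairing can leave a plate empty. Our factors come from integrated lentiviral DNA, though, and CM272 does not alter that expression. I can go ahead as suggested.

I will start at 200 nM for 48 hours, confirming that H3K9me2 falls relative to total H3 while the cells keep dividing. I should not push the dose, since a little over 300 nM can cut growth by about half.

Treatment will end just as doxycycline begins. The mark recovers within two days of withdrawal, so I must not leave a weekend between them.

Six wells should give about thirty colonies at the old rate, and the drug may roughly triple that. Extra wells are ordinary, useful insurance here. I will plate six treated wells and three vehicle wells from this donor, then compare colonies per cell seeded around day 30. I expect more colonies on the usual timetable.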